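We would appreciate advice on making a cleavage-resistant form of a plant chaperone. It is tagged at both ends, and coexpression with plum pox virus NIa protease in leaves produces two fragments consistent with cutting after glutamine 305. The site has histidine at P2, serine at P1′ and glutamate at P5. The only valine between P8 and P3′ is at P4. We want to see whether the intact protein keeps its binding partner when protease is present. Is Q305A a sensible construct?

Yes, Q305A is a sensible first choice. A single substitution can fail when P5 is also valine, probably because that valine becomes P4 for a cut one residue upstream, with the introduced alanine as P1′. Such sites call for alanine at both P2 and P1.

Your P5 is glutamate, so the upstream register lacks that anchor. The other shifts of one or two residues would put the original P6, P3 or P2 in the P4 position, and none of those is valine either. No alternative register is flagged, and you have no reason to alter the histidine.

Make Q305A and keep both tags. Express it alongside wild type, pairing each with active and catalytically inactive protease, and probe for both ends because the fragments may differ in stability. Wild type should be cut in the same experiment, which confirms that the enzyme worked. Call the mutant resistant if it is well expressed and neither fragment is detectable, since a full-length band can persist through partial cleavage.

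Then check that it binds its partner normally without protease, and proceed with your interaction experiment.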